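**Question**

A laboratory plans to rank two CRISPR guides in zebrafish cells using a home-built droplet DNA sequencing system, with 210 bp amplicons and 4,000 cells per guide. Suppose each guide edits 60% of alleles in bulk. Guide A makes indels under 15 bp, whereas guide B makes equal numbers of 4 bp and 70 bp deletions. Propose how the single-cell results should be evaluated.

**Model answer**

The ranking compares two mixtures of different composition through one detection process. If that process recovers some sequences poorly, the mixture richer in them is penalised. Malaria researchers meet this when species-specific probes miss parasites in tissue, possibly because folded RNA obstructs binding, and the better-detected species appears to dominate.

Here the exposed class is guide B's 70 bp deletion, which leaves a 140 bp product. Losing it could make an equally active guide seem half as effective.

Droplet sequencing of short amplicons can under-report deletions beyond about 40 bp although both primers can still bind. Support is slight, comes from a different system and leaves the cause uncertain, so this instrument needs its own check.

Provisionally expect small indels alone, giving 60% for A and 30% for B. Split each population between bulk and droplet sequencing, then compare allele frequencies by indel length. A shortfall restricted to the 70 bp deletion would indicate assay bias and justify trying a longer amplicon. Do not rank B lower until its long deletion is shown to be recovered.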